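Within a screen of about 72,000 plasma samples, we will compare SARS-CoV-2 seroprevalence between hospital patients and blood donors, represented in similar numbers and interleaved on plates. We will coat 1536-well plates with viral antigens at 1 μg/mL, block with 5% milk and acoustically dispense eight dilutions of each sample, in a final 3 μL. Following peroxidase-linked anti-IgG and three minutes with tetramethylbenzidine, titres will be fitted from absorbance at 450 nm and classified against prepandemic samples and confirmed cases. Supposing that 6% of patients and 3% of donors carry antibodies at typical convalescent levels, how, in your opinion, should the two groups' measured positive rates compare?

Let's ask what an indirect ELISA needs. It was developed for diluted serum or plasma in larger wells, and relies on specific IgG binding to immobilised antigen, low background and consistent volumes and timing. We have the same material and chemistry, so the main change is scale.

At 3 μL, evaporation, dispensing error and timing of the short colour reaction could shift titres between plates. But we fit eight dilutions, and typical convalescent antibodies sit well above background. A shift would probably need to be severalfold to misclassify many of those samples, whereas ordinary variation mainly moves borderline ones. Because the groups are interleaved, plate and run effects also fall on both alike and cannot readily create or erase a twofold difference.

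We should also consider whether patients' plasma is stickier, through inflammation or raised IgG. A difference in false positives of around a percentage point would noticeably distort the ratio. However, milk blocking, full titration and a threshold set against prepandemic samples and confirmed cases should separate most weak nonspecific binding from convalescent responses. Shared errors have modest effects: as a rough illustration, 95% sensitivity and 0.3% false positives would give 6.0% and 3.1%.

So we should measure about 6% in patients and 3% in donors, close to a twofold difference, perhaps slightly compressed by false positives. With roughly 36,000 samples per group, that means about 2,160 versus 1,080 positives, which this screen should resolve easily.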